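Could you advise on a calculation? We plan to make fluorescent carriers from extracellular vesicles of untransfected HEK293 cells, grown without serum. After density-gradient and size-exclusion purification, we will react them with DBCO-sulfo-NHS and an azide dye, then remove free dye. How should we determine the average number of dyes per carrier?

Your chemistry marks any accessible amine, so I first asked what else might feed the signal. A total misleads when part of it belongs to something other than its namesake. In gel shift assays, for example, DNA spared from precipitation can be miscounted as DNA released from specific binding.

With this labelling, that trouble arises in Gag virus-like particle preparations, where a minority of vesicles can hold nearly all the dye credited to the Gag particles. Your cells make no Gag, however, and the vesicles are the very carriers you want to describe.

Use the ordinary bulk calculation. Read dye concentration against a standard curve, subtract a control without DBCO, and divide by the particle concentration from nanoparticle tracking.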